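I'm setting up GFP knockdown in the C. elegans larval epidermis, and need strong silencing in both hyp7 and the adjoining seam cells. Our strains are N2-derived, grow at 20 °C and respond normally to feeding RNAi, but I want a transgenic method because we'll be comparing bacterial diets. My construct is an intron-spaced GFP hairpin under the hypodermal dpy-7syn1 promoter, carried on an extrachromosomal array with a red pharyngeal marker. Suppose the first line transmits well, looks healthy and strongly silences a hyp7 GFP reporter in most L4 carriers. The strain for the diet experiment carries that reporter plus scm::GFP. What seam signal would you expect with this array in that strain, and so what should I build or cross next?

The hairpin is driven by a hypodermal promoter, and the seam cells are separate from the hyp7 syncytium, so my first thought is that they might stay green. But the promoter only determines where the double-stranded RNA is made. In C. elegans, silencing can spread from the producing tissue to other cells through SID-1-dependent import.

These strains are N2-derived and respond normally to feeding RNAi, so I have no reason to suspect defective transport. But does hyp7 release anything for that machinery to import? Its own silencing shows only that enough trigger exists inside the syncytium. Neither that nor the feeding response measures delivery to the seam, and physical contact doesn't guarantee it.

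The stated facts cannot tell me how much will move. What has been found experimentally is that a dpy-7syn1 hairpin tends to act locally, with no obvious dimming of scm::GFP. That rests on limited observations and doesn't exclude slight knockdown. Spread also varies among labs and source tissues, with neuronal hairpins able to reach the seam.

I therefore expect bright seam nuclei beside a dark hyp7. The next thing to build is a second copy of the hairpin expressed in the seam itself, for which the srf-3 intronic enhancer and minimal pes-10 promoter are suitable. Put both constructs on one marked array and bring it into the diet strain.

My one check would be to compare both reporters in L4 carriers with the parental strain at matched exposures, locating seam cells by DIC so that dark ones count. I am moderately confident in the prediction, and more confident that direct expression in both tissues is the dependable route.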